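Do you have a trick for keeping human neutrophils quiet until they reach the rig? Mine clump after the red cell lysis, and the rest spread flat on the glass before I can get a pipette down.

Keep them free of calcium and magnesium until recording, and block the glass with protein. Clumping usually reflects activation or DNA from damaged cells, while bare glass itself triggers spreading.

1. Remove most red cells by dextran sedimentation, then limit water lysis to 20 to 30 seconds before adding an equal volume of double-strength saline. You can even skip lysis, since red cells are easy to avoid when patching.

2. Spin at 200 to 300 g for five minutes and resuspend gently, using polypropylene tubes and endotoxin-free solutions.

3. Hold the cells on ice at 1 to 2 million per mL in divalent-free HBSS with HEPES, 0.5% low-endotoxin albumin and 1 mM EDTA. Avoid repeated warming, and use them within about six hours.

4. Coat coverslips with 1% albumin or autologous plasma for 30 minutes, then rinse. If cells still spread, try poly-HEMA. Avoid polylysine.

5. Add a small aliquot at room temperature, let it settle for two or three minutes, and patch round cells in your normal bath. Wash out the albumin and EDTA first, and change coverslips often.

Stringy clumps that disperse with DNase, in magnesium-containing buffer without EDTA, mean the lysis is too harsh. If gentler handling fails, switch to immunomagnetic negative selection from whole blood.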